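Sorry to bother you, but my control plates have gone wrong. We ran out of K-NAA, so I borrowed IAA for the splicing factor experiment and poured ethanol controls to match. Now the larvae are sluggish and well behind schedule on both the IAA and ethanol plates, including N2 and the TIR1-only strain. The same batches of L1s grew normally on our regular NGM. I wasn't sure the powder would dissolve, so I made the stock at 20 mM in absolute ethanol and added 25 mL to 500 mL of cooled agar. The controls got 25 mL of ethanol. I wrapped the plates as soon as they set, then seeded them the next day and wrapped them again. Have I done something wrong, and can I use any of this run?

It's almost certainly the ethanol, and it's easily fixed. Adding 25 mL to 500 mL gives about 4.8%, or 0.8 M, which is plenty to make larvae sluggish and slow their growth. Standard 1 mM plates contain about 0.25%, and prompt wrapping will have kept most of yours in. Your IAA concentration was fine at about 0.95 mM, and your matched controls were just what was needed to find the problem.

I wouldn't use this run for phenotypes or RNA. Ethanol stress can alter expression and splicing, and may interact with the depletion in ways the control can't correct for. At most, take a quick look at whether the tagged protein disappeared, as a pilot. Then start again with fresh L1s from unexposed stocks. Airing the remaining plates would leave an unknown dose, so discard them.

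IAA dissolves in absolute ethanol at 400 mM, which is 70 mg/mL. Dissolve 350 mg in a final volume of 5 mL, vortexing well, and add 1.25 mL to 500 mL of agar cooled to about 55°C for 1 mM. Give the controls 1.25 mL of ethanol. Let the plates dry unwrapped, with lids on, in the dark for a day or two, then store them dark at 4°C and use them within a month. Keep the stock in foil at −20°C and redissolve any crystals before use. IAA can slow bacterial growth, so seed both sets with concentrated OP50.

Include N2 and the TIR1-only strain again, with regular NGM for comparison. They should keep pace on all three kinds of plate. If they lag only on IAA, check the lawn and try 0.25 to 0.5 mM, confirming that depletion still works. If you normally use 4 mM, this stock brings you to 1% ethanol, which is usually tolerated, so keep that dose and match the controls. And if these data must be pooled with earlier K-NAA replicates, I'd wait for more K-NAA. The two auxins can give different developmental phenotypes even when the protein seems to disappear on both, so also try each at 4 mM before accepting a weak or negative result.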